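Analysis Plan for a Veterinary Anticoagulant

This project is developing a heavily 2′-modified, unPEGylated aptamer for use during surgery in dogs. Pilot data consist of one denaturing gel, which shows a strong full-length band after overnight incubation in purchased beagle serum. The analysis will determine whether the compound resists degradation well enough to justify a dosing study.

Approval based on the pilot could credit the compound for what is really a mild serum. Human sera can give half-lives more than tenfold apart. We cannot assume that dogs vary less, so we will measure their spread directly.

**Design.** Sera from at least three dogs will be tested individually without heat inactivation. UnPEGylated pegaptanib oligonucleotide will identify the most reactive and accompany the candidate in all of them at 37 °C, with equal concentrations and serum fractions. Sampling will cover a prequenched zero, 5, 15 and 30 minutes, and 1, 2, 4, 8 and 24 hours.

**Endpoint.** We will fit intact fractions to exp(−kt), calculate half-lives as 0.693/k, and report each dog's candidate-to-benchmark ratio. Curves ending above 50% will yield lower bounds only.

**Decision.** Advancement requires a ratio of at least one in reactive serum, preserved binding, and survival in ordinary sera sufficient for surgery. This rule is unvalidated, so borderline results will be repeated. Circulation time also depends on renal clearance and will be measured in vivo.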